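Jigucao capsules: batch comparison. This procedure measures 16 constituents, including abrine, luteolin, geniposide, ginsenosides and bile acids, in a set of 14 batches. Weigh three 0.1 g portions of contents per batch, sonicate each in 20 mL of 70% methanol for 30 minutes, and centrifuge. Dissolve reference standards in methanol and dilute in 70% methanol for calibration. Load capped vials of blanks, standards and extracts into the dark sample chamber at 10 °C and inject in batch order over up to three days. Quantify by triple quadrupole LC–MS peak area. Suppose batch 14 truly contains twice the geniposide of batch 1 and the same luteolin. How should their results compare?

The instrument responds to ions of a selected precursor and fragment mass at a particular retention time. Related iridoids or flavonoids could share a transition, but chromatography against authentic standards should distinguish them. Co-eluting material could suppress ionization, although two batches of one formulation should suffer similarly. If geniposide were really equal in both, its peak areas per gram should be similar, and a false doubling would require a large difference between the matrices.

Injection time deserves attention because batch 14 may wait nearly three days longer than batch 1. Erasing the difference would require half its geniposide to disappear. Geniposide is a fairly stable glycoside, and 70% methanol suppresses the enzymes that could hydrolyse it. Luteolin can oxidize, but should do so slowly in capped, dark vials at 10 °C without alkali. Appreciable release from its glycosides is also unlikely under these conditions. Changes of roughly a few percent are more plausible than anything approaching twofold.

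Detector sensitivity can also drift over the run. A rough allowance of 10 to 20% could create a small apparent luteolin difference, but would not hide doubled geniposide. Reinjecting a standard and the batch 1 extract at the end would reveal its size.

Batch 14 should therefore show about twice the geniposide of batch 1 and about the same luteolin, after correction for portion weight and with responses inside the calibration range. Waiting in the sample chamber is unlikely to change that comparison.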